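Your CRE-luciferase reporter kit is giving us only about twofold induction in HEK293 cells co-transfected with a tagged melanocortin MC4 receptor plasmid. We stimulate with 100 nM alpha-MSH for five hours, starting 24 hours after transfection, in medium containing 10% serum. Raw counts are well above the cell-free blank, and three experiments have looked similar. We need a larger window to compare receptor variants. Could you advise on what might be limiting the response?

The likeliest limit is high basal signal. MC4R is constitutively active, so overexpression can drive the reporter close to its ceiling, and 10% serum adds CRE background. Your 100 nM alpha-MSH and five-hour stimulation should be sufficient.

We suggest titrating receptor plasmid at 0.1, 0.3, 1, 3 and 10 ng per well of a 96-well plate, with about 50 ng reporter and empty vector to keep total DNA constant. Compare your current medium with an overnight change to 0.5% serum, followed by stimulation in serum-free medium with 0.1% BSA. Leave out IBMX, which can raise the baseline.

Include reporter-only cells, and test vehicle, alpha-MSH and 10 µM forskolin in each condition. If adding receptor raises the baseline and forskolin adds little, use less receptor. If reporter-only background falls in low serum, serum is contributing. If forskolin responds strongly but alpha-MSH does not, try fresh peptide or NDP-alpha-MSH, then check surface expression and compare untagged receptor. If forskolin is weak even without receptor, reduce reporter DNA, check for detector saturation, and send us the raw counts and lot number.

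For the variants, run full concentration-response curves, normalize to a constitutive control reporter, and measure surface expression. Report basal and maximal signals separately, since fold induction can make a constitutively active variant look impaired. If the window stays small, measure cAMP directly.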